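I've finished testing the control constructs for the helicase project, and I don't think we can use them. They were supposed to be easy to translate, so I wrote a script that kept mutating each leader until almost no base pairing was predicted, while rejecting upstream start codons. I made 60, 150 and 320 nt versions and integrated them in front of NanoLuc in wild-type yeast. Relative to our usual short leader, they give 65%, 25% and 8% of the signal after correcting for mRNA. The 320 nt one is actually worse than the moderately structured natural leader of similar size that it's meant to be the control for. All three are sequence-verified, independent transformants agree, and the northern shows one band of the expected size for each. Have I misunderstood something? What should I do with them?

You're right to drop them as controls. The catch is that minimizing pairing also changes composition, typically stripping out G and enriching A or C. That can load a leader with UCC and ACCAC, motifs that appear to repress initiation in yeast, and longer leaders collect more of them. Your checks point to translation, and the length trend fits such a cumulative cost, although it doesn't prove the cause.

1. Count both motifs in each leader and compare composition with natural yeast leaders, looking for very long single-base runs too. The motifs are my first suspect. Test that by remaking the 320 nt version without them at the same length.
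2. Count near-cognate starts such as UUG, ACG, AUU and AUA. These escape an AUG filter, and an A-rich context helps them divert ribosomes. If they're plentiful, remove them from the 150 nt version while preserving composition. Rescue would implicate them.
3. Rerun the script rejecting UCC and ACCAC as well, including at junctions, and keep composition close to natural. Alternatively, build replacements from well-translated natural leaders that show little dependence on your helicase in published ribosome profiling. Make two or three unrelated sequences per length, keeping the start context and the first 45 nt or so, where the ribosome loads, identical.
4. Test them in wild type before moving into the mutant, accepting that long leaders may carry some cost anyway. As a rough guide, a drop much beyond twofold across your series warrants another look at the added sequence.

The quickest fallback, and probably the best matched control, is your natural leader with its main stems disrupted by a few substitutions, plus a compensatory version restoring them. Keep the old series, but don't interpret its helicase response as evidence about structure.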